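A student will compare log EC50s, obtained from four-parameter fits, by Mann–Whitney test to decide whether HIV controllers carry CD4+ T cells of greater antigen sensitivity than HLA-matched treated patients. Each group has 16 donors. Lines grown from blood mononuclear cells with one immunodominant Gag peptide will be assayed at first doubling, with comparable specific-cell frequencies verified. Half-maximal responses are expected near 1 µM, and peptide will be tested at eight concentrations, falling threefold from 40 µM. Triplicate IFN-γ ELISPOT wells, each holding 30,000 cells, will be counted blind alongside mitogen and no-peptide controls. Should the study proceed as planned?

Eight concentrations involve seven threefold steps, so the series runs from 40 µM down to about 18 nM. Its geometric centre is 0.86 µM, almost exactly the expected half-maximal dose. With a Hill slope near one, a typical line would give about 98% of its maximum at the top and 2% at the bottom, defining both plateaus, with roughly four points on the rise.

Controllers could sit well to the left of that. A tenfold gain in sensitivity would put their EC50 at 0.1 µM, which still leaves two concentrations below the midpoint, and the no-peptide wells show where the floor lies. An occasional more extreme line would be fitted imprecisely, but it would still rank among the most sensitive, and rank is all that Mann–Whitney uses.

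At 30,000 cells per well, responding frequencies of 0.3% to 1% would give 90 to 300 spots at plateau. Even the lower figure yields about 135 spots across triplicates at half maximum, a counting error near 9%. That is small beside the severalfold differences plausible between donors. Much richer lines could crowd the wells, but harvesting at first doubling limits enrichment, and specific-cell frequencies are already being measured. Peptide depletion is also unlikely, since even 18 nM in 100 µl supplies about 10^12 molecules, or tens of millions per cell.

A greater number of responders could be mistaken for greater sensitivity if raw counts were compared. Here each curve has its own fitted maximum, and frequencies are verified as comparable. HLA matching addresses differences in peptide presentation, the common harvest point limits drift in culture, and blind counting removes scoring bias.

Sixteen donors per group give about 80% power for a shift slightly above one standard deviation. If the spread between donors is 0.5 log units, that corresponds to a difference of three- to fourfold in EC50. That calculation assumes whole curves move, whereas a line grown from blood contains many clones. If, hypothetically, 10% of responders had a midpoint of 1 nM and 90% remained at 1 µM, the overall half-maximal dose would be 0.8 µM. This shift of 0.1 log units is far below the study's resolution, although the donor plainly carries much more sensitive cells.

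The difference would lie at the bottom of the curve. At 18 nM the mixed line would give about 11% of maximum, which a free lower asymptote could treat as baseline. At 1 nM it would give about 5%, or roughly 5 to 15 spots per well, while a uniform line would give essentially none above background. Such a subset is only a possibility, but it falls squarely within the question being asked.

The study should proceed only with a longer titration and a different primary readout. The student should add 5, 1, 0.1 and 0.01 nM and rank lines by the lowest concentration still positive under a rule fixed beforehand, reporting EC50 secondarily. Any low-dose advantage should also survive subtracting background and scaling to each line's maximum.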